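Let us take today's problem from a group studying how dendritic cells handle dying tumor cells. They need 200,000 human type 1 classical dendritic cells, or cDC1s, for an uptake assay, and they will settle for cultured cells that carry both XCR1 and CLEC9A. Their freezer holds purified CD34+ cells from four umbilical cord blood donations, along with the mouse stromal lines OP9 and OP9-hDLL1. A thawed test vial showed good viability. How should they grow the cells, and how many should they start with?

The usual approach is to multiply the progenitors in cytokines and then differentiate them on OP9 mixed with OP9-hDLL1. Its flaw is that it can transfer poorly to non-mobilized adult blood. Those progenitors may fail to expand without feeders and grow weakly on mouse stroma alone. For them, you would skip pre-expansion and plate directly on irradiated human marrow mesenchymal stromal cells mixed 3:1 with OP9-hDLL1.

Now look at what is in this freezer. It is cord blood, a source for which the usual protocol was developed. The concern does not apply, so we go ahead in the ordinary way.

First, thaw a small portion from each donation and count the live progenitors. Second, expand them without feeders, using the cytokine doses and timing in an established cord blood protocol, and count again. Third, prepare the OP9 and OP9-hDLL1 layer a day before transfer. Remember that OP9-hDLL1 provides the Notch signal for differentiation. Fourth, add the expanded cells in that protocol's differentiation medium and feed them on schedule. Fifth, harvest pilot wells on several days, around two to three weeks after transfer, to choose your endpoint.

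Sixth, count and sort the live human cells bearing both XCR1 and CLEC9A. You cannot trust CD141 alone, because CD14+ monocytic cells can also stain brightly. Nor can you assay the whole well and credit cDC1s, since cDC2-like cells may be present.

Finally, divide the target by the product of gated yield per original progenitor and sorting recovery. If you recover half your cells from the sorter, this group needs 400,000 divided by its pilot yield. Add wells to accommodate that number at the same density.

Results on these culture systems are mixed between laboratories and may not hold everywhere, so check your own pilot counts before thawing the remaining vials.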